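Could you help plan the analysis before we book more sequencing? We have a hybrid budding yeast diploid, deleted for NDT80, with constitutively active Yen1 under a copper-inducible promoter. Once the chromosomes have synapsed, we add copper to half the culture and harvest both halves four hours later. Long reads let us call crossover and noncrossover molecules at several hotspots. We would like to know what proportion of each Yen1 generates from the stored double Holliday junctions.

Change the cultures before buying more reads. Without Ndt80, fresh breaks keep supplying noncrossovers. Yen1 probably diverts some of their precursors, so your copper-free half overstates the background, and even balanced cutting can seem to give almost only crossovers.

1. Make the hybrid homozygous for REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1. Leave Sgs1 intact so that junctions form normally.
2. When Zip1 staining shows 80–85% of cells fully synapsed, add 1 µg/mL rapamycin to end break formation.
3. Find in a pilot when junctions and both products stop accumulating. Start with an hour, but measure it, because your hybrid may differ. If they keep rising, check Rec104 depletion and extend the wait.
4. Only then collect a starting sample and add copper, retaining a rapamycin-only control. Harvest four hours later and confirm junction loss by Southern blot.
5. Express products per informative read, and divide the crossover increase by the noncrossover increase within the induced culture.

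Unbiased resolution should give roughly one after allowing for noncrossovers your markers miss. That expectation rests on one hotspot, so verify the plateau at each of yours.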